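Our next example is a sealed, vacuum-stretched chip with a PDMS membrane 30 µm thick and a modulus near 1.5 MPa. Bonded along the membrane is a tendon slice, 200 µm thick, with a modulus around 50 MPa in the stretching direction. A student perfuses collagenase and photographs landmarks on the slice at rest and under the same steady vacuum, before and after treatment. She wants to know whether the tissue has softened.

Ask first what carries the load. With a soft epithelium, PDMS dominates, and static stretch can miss even complete cell loss. That is when you would time the recoil against a cell-free chip, an approach with mixed results across labs that needs checking on your own equipment.

Here, multiply modulus by thickness. The membrane gives 45 N/m and the tendon gives about 10,000 N/m, over two hundred times more. The tissue strongly restrains the stretch, so substantial softening will show in her photographs. The ordinary comparison is the right one.

She should calculate strain as (L − L₀)/L₀, where L₀ is the resting landmark spacing and L is the spacing once movement has stopped. Widely separated landmarks help, because the starting strain will be small. She should also confirm that the slice remains bonded and run a buffer-only control. If strain at the same vacuum rises beyond both the control's change and the measurement scatter, she can conclude that the tendon has become less stiff.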